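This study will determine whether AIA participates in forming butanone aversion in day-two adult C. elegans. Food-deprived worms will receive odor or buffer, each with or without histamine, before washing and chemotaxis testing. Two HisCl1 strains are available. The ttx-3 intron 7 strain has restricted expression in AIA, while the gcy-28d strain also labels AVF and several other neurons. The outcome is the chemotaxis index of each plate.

We will retain the gcy-28d strain and, if histamine impairs its learning, make the primary comparison against the same strain with HisCl1 knocked down in AIA. Relying on the restricted strain risks a false negative through compensation or weaker silencing.

The long ins-1 promoter will drive sense and antisense HisCl1 from equally concentrated plasmids. Parallel GFP knockdown will check which cells are affected, although faint ASI expression may remain unresolved. We will test odor-by-histamine interactions by two-way ANOVA. Restored learning on histamine will implicate a circuit containing AIA, even if the restricted strain learns normally.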